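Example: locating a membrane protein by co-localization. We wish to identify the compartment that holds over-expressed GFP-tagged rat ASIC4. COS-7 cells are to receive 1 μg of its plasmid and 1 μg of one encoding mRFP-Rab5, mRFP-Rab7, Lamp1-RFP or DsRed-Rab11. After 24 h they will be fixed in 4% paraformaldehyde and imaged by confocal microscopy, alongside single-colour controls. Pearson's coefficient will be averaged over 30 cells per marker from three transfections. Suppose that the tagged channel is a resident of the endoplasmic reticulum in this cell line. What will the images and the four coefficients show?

Pearson's coefficient measures how closely two intensities rise and fall together across pixels. An endoplasmic reticulum resident will give a green network and nuclear rim, whereas the red markers will label early endosomes (Rab5), late endosomes (Rab7), lysosomes (Lamp1) and recycling endosomes (Rab11).

Could excess Rab5 create false overlap? It can enlarge early endosomes, but it acts on endocytic traffic, which a channel retained in the reticulum does not enter. Any enlarged vesicles will therefore remain red.

All four coefficients will be low, roughly 0.1 to 0.3, with slight positive values arising where organelles crowd together near the nucleus. The images will show distinct red puncta scattered among green tubules.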